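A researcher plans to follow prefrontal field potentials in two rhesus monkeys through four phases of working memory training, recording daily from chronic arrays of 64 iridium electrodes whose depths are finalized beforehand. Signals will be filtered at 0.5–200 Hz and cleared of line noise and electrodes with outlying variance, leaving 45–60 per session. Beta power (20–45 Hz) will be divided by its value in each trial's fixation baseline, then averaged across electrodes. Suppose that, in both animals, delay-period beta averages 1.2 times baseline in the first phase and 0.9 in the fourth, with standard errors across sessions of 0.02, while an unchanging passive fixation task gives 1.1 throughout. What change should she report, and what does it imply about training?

Let's put the two numbers on the board. Delay beta starts 20% above fixation baseline and ends 10% below it, a fall of 0.30. With standard errors of 0.02, the difference has an error of about 0.03, so it is roughly ten times the session noise in each animal.

Could the arrays have produced that? Over months, tissue reaction and impedance alter the signal, and the retained electrodes vary between days. But dividing by each trial's baseline cancels changes in gain. Added noise would pull the ratio towards 1 without carrying it across to the other side. We would also expect drift or electrode turnover large enough to matter to disturb the passive task, and that stays at 1.1.

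Next we look at the denominator. If delay power stayed fixed while fixation beta rose by a third, perhaps through anticipation, we would get the same ratios. The steady passive result argues against a general change in how this cortex responds, so we would need a sizeable baseline shift particular to the active task. Some contribution is possible, and comparing raw fixation power between the two tasks on the same days would show it. Even then, the relation between delay and fixation would really have changed, so this limits only what we can say about absolute power.

We should therefore report that baseline-normalized delay beta fell from 1.2 to 0.9 in both monkeys, a drop of 0.30 ± 0.03, or 25% of the initial ratio, with no change during passive fixation. Training is accompanied by a task-specific shift from beta enhancement to beta suppression during the delay. That fits a change in how prefrontal cortex is engaged as the task is learned, although it does not show that lower beta causes better memory.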